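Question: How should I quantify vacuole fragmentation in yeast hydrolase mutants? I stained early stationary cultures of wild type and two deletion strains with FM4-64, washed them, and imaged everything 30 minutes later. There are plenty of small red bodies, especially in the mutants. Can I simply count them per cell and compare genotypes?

Best answer: Those counts could report slow dye transport as fragmentation. Your timing suits log phase, whereas early stationary wild type needs around 3 hours. Mutants such as pep4Δ and atg15Δ often have dye en route even then, so identical chases don't ensure comparable labelling. Restain, test 3, 4 and 5 hours per strain, and take the earliest time when rims reliably match transmitted light images. Compare at matching culture ages. These times are rough guides, so if labelling never clears, identify vacuoles another way and report the affected fraction.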